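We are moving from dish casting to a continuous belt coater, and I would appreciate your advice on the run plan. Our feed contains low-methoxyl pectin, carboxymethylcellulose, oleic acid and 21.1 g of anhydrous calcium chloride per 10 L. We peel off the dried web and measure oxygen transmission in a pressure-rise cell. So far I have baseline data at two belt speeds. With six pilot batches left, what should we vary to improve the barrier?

Spend those batches on the calcium source. Adjusting belt speed leaves a chemical limitation untouched: chloride takes the feed to around pH 3.5, pectin's pKa, so roughly half its potential calcium-binding groups are protonated. A weakly basic salt raises the pH and can reduce oxygen permeance, probably by allowing more bridges between chains.

Make three batches as before and three with 35.4 g of anhydrous calcium propionate per 10 L, in random order. Both recipes contain 0.19 mol of calcium. Retaining the chloride runs matters because the advantage has not been consistent from one laboratory to another.

Meter in the dissolved salt under strong agitation, mix for 30 minutes at 75 °C, and cool. The propionate feed should reach pH 4.4–5.0. Confirm that your pump and coating head can handle up to double the viscosity, and hold drying conditions constant.

Judge the webs by permeance times measured thickness, since a more viscous feed may coat differently. If your cell uses only dry gas, also arrange testing at the humidity of use before changing production.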